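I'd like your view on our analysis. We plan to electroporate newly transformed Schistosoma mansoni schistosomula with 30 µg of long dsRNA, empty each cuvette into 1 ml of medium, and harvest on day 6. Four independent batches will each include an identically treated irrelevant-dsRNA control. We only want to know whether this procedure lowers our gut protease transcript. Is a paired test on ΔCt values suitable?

Variation between batches is the common concern, but pairing within each batch allows for it.

Your procedure bundles a short treatment with a long exposure, which misleads people when they credit the first and discard the second. In these larvae, soaking can do most of the silencing, probably through early ingestion. It gives about 75% knockdown or more, whereas pulsing and washing gives 0–15% for gut genes and about 50% for tegument genes.

Soaking may well do your work too. But you are asking about the procedure as a whole, so the route cannot change your answer. Results vary among laboratories, and your planned qPCR is the check on how well it works in yours.

Go ahead with the two-sided paired test, treating each batch as one replicate. Report the mean difference in cycles with its confidence interval.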